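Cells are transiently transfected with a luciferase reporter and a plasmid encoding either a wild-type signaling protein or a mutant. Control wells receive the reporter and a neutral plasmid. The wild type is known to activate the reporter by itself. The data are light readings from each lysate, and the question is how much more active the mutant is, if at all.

Effector accumulates with time and plasmid dose, but the pathway's output is limited. As an illustration, write signal above background as S = Max × ax/(1 + ax), where x is effector abundance and a is activity per molecule.

When ax is small, S is nearly proportional to ax, so equally abundant variants reveal their activity ratio. When ax is large, both approach Max and the ratio approaches one. A customary 24-hour harvest can therefore hide a threefold difference, even with indirect signaling.

It follows that x must stay small. Lyse about 9 hours after adding the transfection mix, using 100 ng each of effector and reporter per well of a 24-well plate. Alternatively, titrate effector at 24 hours in twofold steps from about 6 ng, holding reporter and total DNA constant.

For each condition, divide each signal by its time-matched control, then divide mutant induction by wild-type induction. Confirm equal abundance by immunoblot.

This model does not identify the limiting step, and the timing rests on thin evidence. Check that both variants exceed control and still rise with dose or time.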